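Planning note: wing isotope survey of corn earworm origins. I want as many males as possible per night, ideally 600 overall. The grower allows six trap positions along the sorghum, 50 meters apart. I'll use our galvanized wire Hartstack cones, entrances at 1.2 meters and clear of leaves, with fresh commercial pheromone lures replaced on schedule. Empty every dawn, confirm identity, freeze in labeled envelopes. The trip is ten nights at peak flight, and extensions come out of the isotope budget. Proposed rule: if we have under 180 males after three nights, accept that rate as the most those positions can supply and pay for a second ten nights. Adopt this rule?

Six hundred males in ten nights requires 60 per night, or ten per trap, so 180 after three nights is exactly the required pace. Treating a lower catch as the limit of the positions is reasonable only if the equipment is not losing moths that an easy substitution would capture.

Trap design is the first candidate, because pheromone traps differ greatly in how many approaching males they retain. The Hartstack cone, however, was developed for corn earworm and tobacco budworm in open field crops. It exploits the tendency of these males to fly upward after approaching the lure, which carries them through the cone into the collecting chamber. That explains why the shape works, but does it make a galvanized cone the most productive version? Neither the design's purpose nor the details of this plan can answer that. What experimental results suggest is that the trap's appearance can matter even at night. White nylon cones can outcatch bare wire ones, and wrapping a wire cone in white cheesecloth can increase its catch, possibly because it stands out against the leaves. Support for this is limited and the benefit varies widely, but a local comparison needs only some cloth and no additional nights.

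Reject the rule, since a low count in bare cones would not establish the limit of these positions. From the first night, wrap three of the six traps in white cheesecloth, with the entrances open and the collectors covered separately so they still lift off. Alternate wrapped and bare traps along the sorghum and swap neighbors each dawn. After four nights, convert all six to whichever version caught more, and use that version's rate to decide whether any extension is needed.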